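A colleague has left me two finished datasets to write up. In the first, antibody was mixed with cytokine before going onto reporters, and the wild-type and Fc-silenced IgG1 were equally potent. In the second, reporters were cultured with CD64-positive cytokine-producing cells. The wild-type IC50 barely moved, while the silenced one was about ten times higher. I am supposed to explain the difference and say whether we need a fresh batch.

What stands out is that the second assay supplies new cytokine next to the reporters throughout the incubation. That seems to raise antibody requirements roughly tenfold unless CD64 holds the antibody at the source. An unchanged wild type and a weaker silenced version are therefore what I should expect from sound material. I will report each co-culture IC50 over its premixed value and describe the wild type as retaining potency. Since this mechanism is unproven, I will try CD64 blockade, and I will replace the batch only if its premixed potency has also slipped.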